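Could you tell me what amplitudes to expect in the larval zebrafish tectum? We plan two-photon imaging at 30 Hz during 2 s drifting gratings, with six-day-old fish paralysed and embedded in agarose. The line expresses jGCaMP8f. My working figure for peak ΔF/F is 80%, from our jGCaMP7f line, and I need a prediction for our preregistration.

Movement is the usual concern with fish, but paralysis and embedding should take care of that. I would ask instead where your figure was calibrated, since an expectation built on one material silently attributes its properties to the next. CT software that corrects iodine signals for body size overcorrects calcium, whose signal changes less with size.

Your 80% has jGCaMP7f's kinetics built in, and I suspect it is too high, so normal fish could look defective. In mouse cortex, with gratings at 30 Hz, jGCaMP8f gives about 0.4 times the peak of jGCaMP7f, even though it wins on single spikes. Its short peaks slip between frames, and probably accumulate less.

That would put you near 30%, but fish neurons may behave differently. Before registering a number, measure healthy larvae from both lines with your gratings, frame rate and analysis, and use that ratio.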